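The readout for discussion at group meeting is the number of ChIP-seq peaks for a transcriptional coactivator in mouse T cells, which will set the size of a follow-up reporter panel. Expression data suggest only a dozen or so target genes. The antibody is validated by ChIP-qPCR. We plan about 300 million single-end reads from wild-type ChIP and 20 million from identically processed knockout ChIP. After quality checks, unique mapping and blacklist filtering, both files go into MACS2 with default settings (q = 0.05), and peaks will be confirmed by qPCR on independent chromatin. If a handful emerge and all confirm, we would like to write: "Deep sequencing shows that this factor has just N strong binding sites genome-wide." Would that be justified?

The sentence claims that other strong sites are absent, so I need to know what this analysis could miss. The validated antibody and knockout control support specificity, and independent qPCR would show that the called peaks are real. None of that measures missed sites. A dozen target genes doesn't cap the number either, since a coactivator can occupy many places without changing expression.

At first sight, 300 million reads should provide ample sensitivity. But the control has 20 million, and by default MACS2 scales the larger sample down to the smaller. Assuming similar losses to filtering and duplicates, the ChIP signal is divided by about fifteen before testing. Significance is then calculated as though I had roughly 20 million reads.

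Does that matter for sites I'd call strong? With 200-base fragments and about two billion mappable bases, background coverage is around 30 at full depth and 2 after scaling. A fivefold-enriched site goes from 150 against 30, which is overwhelming, to 10 against 2, a Poisson p-value of about 0.00005. With only a handful of peaks among millions of effective tests, I'd expect that to fail q = 0.05. Chance highs in the sparse knockout would raise the local threshold further.

Very highly enriched sites should still emerge, so I could argue that the word "strong" rescues the sentence. But its meaning would then be set by the control's depth, and fivefold enrichment could be substantial for a coactivator that contacts DNA indirectly. I could get a handful of peaks, confirm every one, and still leave many good candidates out of the reporter panel. Agreement with the expression data would make that undercount easy to believe.

Scaling the control up would retain the ChIP counts, but it would also magnify the knockout's sampling noise and invite false peaks. The missing information has to come from more independent control fragments.

So I wouldn't write that sentence or size the panel from this design. I'd sequence the knockout to a comparable usable, deduplicated depth, rebalancing the read budget if necessary, before calling peaks. I'd then report "we detected N sites above a stated enrichment threshold", with both depths given, and size the panel from that list.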